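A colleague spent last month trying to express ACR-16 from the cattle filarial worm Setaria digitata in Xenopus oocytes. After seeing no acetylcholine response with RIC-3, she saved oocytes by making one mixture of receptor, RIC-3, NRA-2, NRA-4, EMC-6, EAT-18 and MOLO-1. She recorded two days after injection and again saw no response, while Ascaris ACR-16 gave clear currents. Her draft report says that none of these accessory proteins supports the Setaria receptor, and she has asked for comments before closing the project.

The report can say only that this mixture failed on day two. Helper effects do not simply sum, and proteins capable of rescuing a receptor individually can silence it collectively. Disrupted assembly and competition for translation are both possible causes. Recording early also reduced her chances, because a weak current may double between days two and three, but the pooling is the larger problem.

I recommend the following before she closes the project.

1. She should retain the Ascaris control and use Setaria ACR-16 with RIC-3 as the reference condition.
2. The bulk of her oocytes should receive that reference mixture with just one addition: NRA-2, NRA-4 or EMC-6. The known association between the NRA proteins is no reason to combine them at this stage. EAT-18 and MOLO-1, like UNC-50 and UNC-74, are less promising.
3. Each 50 nL injection should carry 12.5 ng of every cRNA included. She needs 12 to 15 recordings per condition at 100 µM acetylcholine, and should take variable currents of tens of nanoamperes seriously.
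4. All conditions should be recorded on the same days, up to day three or beyond.
5. The leading condition needs repeating with a different batch of oocytes. NRA-2 is the likeliest, but the evidence for ranking helpers is thin.
6. She can then add other proteins one by one, dropping any that fails to raise the current above that of the best single helper. Pairs are the fallback if no single helper works. Equalizing RNA with an unrelated transcript will separate interference from overloading.
7. Should the signal stay too weak for concentration-response work, she can swap in the Ascaris large intracellular loop and rerun the screen, which may raise currents severalfold. She should test the opposite swap against intact Ascaris ACR-16 to gauge the distortion, and regard any chimera pharmacology as an estimate.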